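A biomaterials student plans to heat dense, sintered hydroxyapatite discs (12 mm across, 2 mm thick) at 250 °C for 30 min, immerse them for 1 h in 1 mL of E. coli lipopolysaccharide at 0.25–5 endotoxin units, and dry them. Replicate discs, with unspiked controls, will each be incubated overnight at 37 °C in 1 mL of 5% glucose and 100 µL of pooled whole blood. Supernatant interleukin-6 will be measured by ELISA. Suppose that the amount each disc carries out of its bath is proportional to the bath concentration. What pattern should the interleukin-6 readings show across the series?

I'll follow the endotoxin from the bath onwards. Heating comes before spiking, so it removes contamination without damaging the test dose. Each disc then takes up some lipopolysaccharide by adsorption and in its wet film, leaving the rest behind. A film of roughly 10–30 µL holds only 1–3% of the bath, with adsorption adding to that. The delivered doses will therefore be below the nominal ones, and the lowest may be undetectable, but proportional carry-over preserves their order. Drying should leave the endotoxin largely active.

Next I wonder whether the ceramic hides the endotoxin or captures the interleukin-6. Hydroxyapatite can bind both, but a dense disc has only about 3 cm² of surface. The whole disc enters the incubation, where monocytes can contact it and plasma proteins can transfer endotoxin to them. Several milligrams of plasma protein also compete for a surface that holds roughly micrograms, so little cytokine should be lost. Binding would have to be nearly complete to erase the trend, whereas a partial loss would only lower the curve.

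Finally, the cells have to make the cytokine. Glucose solution is a poor diluent, with little salt or buffering, and it can cause haemolysis and weaken the response. It is the same in every well, so it should not reorder the doses, but it could cost considerable sensitivity. I would check soluble endotoxin in glucose against saline first, and switch if the response is weak.

I expect interleukin-6 to rise with bath concentration, with unspiked discs near baseline and the 5-unit discs highest. The lowest doses may overlap the blank, and the rise need not be linear. The series should rank the loads correctly, although the bath values are not the amounts actually on the discs.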